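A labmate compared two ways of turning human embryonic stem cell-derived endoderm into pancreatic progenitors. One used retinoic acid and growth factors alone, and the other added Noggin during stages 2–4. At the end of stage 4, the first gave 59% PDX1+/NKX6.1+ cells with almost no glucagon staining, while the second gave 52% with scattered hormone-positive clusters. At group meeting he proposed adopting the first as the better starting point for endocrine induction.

A cell can be positive for both PDX1 and NKX6.1 while running an intestinal program. This can happen when BMP is left uninhibited, as in his favored condition, and it can accompany near failure of endocrine induction. His seven-point advantage therefore says little. Nor should the hormone-positive clusters disqualify the Noggin condition, since highly productive cultures can contain them.

He should repeat the stain with CDX2 in the same tube, include a definitive endoderm negative control, and display CDX2 against NKX6.1. For each condition, he should report what fraction of PDX1+/NKX6.1+ cells is also CDX2+. CDX2 outside that population is much less informative. Substantial overlap is a warning, though it has no validated threshold and is not a proven cause.

Low overlap would not pick the winner either. An early LDN193189 pulse suppresses CDX2 too, without the endocrine gain of continuous Noggin. He should induce both conditions identically, check NEUROD1 and NKX2.2 around day three, and adopt whichever delivers more C-peptide+/NKX6.1+ cells.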